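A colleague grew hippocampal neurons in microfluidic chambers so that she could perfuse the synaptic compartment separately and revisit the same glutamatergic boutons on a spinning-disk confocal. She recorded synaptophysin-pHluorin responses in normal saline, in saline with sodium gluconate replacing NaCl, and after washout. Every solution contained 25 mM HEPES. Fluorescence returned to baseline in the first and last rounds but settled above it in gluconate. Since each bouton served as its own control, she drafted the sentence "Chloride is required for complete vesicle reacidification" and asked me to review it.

The paired design shows that the effect is reversible, but it cannot support "required". Each retrieved vesicle traps some bath solution, including its buffer. With normal chloride, that buffer hardly affects the final pH. In low chloride, the pump appears to stall after delivering a limited number of protons, so buffering decides where the pH stops. Matching HEPES is therefore an insufficient control. Her plateau may vanish with less HEPES or with another substitute.

I would ask for the following work.

1. Above all, run chloride, gluconate and non-buffering methanesulfonate, each in both 5 and 25 mM HEPES.
2. Exchange the compartment shortly before recording to limit cytosolic changes. Mark GABAergic boutons with a luminal VGAT antibody and analyse them apart, since they may behave differently.
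3. Scale each trace from 0 at baseline to 1 at the end of stimulation, because substitution shrinks responses. Fit F(t) = P + (1 − P) × exp(−t/τ), leaving the plateau P free.
4. Separate acidification from endocytosis by applying MES saline at pH 5.25 immediately after stimulation. Image at about 5 Hz and fit the decay of the protected signal, expecting a control time constant near 5 seconds at room temperature. Quench an unstimulated chamber to measure background and confirm that exchange is fast enough.
5. If the plateau is internal, convert it to pH. With f(pH) = 1/(1 + 10^(1.35 × (7.09 − pH))), calculate q = f(5.6) + P × [f(7.3) − f(5.6)], then pH = 7.09 − log10(1/q − 1)/1.35. Acid resistance locates the signal but does not explain it.

If the plateau goes while slowing remains, her sentence should read, "Chloride speeds reacidification, and the endpoint in low chloride depends on buffering." If it survives every substitution condition, she should examine retrieval, free calcium and a true chloride requirement. The evidence for this account is narrow and the mechanism is inferred, so her own six conditions should decide the wording.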